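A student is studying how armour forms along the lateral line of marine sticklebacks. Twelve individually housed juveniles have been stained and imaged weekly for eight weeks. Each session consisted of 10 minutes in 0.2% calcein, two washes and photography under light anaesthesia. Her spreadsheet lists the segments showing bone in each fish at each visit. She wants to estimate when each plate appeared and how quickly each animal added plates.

A structure enters the spreadsheet when it both exists and takes up its label. First sightings therefore track development provided that labelling stays dependable across visits.

That condition reportedly fails when stickleback neuromasts are stained repeatedly with DASPEI. The evidence is slight and varies among labs, so anyone adding that dye should check restained fish against stage-matched siblings stained once. These sessions used only calcein, which can be repeated weekly for about two months. The ordinary analysis of individual histories applies, with no second cohort.

Calcein binds calcified tissue, so count any labelled sliver as a plate. If a segment was last blank on day a and first labelled on day b, detectable calcification began between them. The midpoint estimate is:

onset = (a + b) / 2

Weekly visits make this uncertain by up to 3.5 days either way. Plates present at the first visit have only a latest possible onset.

Because plates persist, counts N₁ and N₂ on days t₁ and t₂ give:

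plates added per day = (N₂ − N₁) / (t₂ − t₁)

She should calculate both within each fish, then summarise across fish.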